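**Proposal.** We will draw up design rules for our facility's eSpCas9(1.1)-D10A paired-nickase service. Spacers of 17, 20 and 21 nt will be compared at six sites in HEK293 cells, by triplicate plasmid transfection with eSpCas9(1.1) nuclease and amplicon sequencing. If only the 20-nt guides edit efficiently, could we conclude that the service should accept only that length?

**Review.** The rule would rest on a more demanding response than the one your customers need, and demanding readouts understate the range of things that work. T cell receptors, for instance, can be wrongly cleared of self-reactivity by cytokine tests, probably because cytokine production takes more stimulation than recognition alone provides.

Your assay needs two strands cut per guide, while the service needs one. You could conclude only that those lengths suit the nuclease poorly.

Extended and truncated guides that are weak with this nuclease can perform well in D10A pairs, so ban neither on that evidence. Compare the lengths using the nickase, each with several opposite-strand, PAM-out partners within roughly 100 bp. Measure knockout around day 10, and reject a guide only if all its pairs clearly lose.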